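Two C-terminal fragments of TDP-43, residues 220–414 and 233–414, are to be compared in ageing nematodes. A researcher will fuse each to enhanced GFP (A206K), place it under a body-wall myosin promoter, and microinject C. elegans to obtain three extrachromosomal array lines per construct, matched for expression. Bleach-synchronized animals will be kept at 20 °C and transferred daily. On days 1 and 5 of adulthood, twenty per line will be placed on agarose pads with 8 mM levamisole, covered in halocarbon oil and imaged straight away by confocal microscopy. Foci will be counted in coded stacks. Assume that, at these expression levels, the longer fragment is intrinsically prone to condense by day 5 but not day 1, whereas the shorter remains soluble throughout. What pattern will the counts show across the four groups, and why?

If I imagine these counts turning out wrong despite matched expression and coded stacks, I first suspect that I have credited TDP-43 with something GFP did. Ageing muscle loses folding capacity, arrays can express strongly, and there is no GFP-only line. But A206K suppresses GFP dimerization, and the shorter fusion carries the same tag at the same level in equally old muscle. Condensation driven by the tag should appear with both constructs. To erase the contrast, it would have to rival the longer fragment's own condensation, which is unlikely for monomeric GFP and conflicts with the shorter fragment remaining soluble.

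Working back another step, I reach the mount, which every group shares and coding cannot check. Levamisole contracts the muscle, and a long wait on a pad could bring dehydration or oxygen shortage, provoking foci in a protein already close to condensing. That could mimic an intrinsic difference or put foci into day 1 animals. Here, though, halocarbon oil limits evaporation and is permeable to oxygen, and imaging begins straight away. The stress would have to create many foci within minutes, so I expect little contribution. Any such drift would show as counts rising with imaging order.

I could also be fooled by autofluorescent gut granules, which brighten with age. They would inflate both day 5 groups, but confocal sectioning readily separates intestine from body-wall muscle, so they should add very little.

I therefore expect clearly elevated counts in just one group, the 220–414 animals on day 5. The same construct on day 1, and 233–414 on both days, should show diffuse fluorescence with few or no foci. Array mosaicism will add scatter, but the pattern should hold across the three lines, because the extra thirteen residues make the longer fragment prone to condense as the muscle ages.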